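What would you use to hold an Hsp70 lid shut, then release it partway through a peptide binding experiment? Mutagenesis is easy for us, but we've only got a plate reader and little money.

Use an engineered disulfide between the lid and the substrate-binding beta sandwich, and release it with DTT.

1. Pick two or three pairs with beta carbons about 4 to 5 Å apart in a closed structure, such as DnaK's 1DKZ. Replace exposed native cysteines.
2. Remove reductant and oxidize about 5 µM protein with 50 µM copper phenanthroline for 30 minutes. Add EDTA and desalt.
3. Check for a shifted monomer on a nonreducing gel, blocking with N-ethylmaleimide before adding SDS.
4. Follow about 25 nM fluorescein-labeled peptide by polarization, starting with a few micromolar Hsp70. Partway through, add 10 mM fresh DTT to some wells and buffer to others.

Include prereduced mutant and the parent with and without DTT, and keep the nucleotide constant, since ATP itself opens the lid. To measure release, load peptide before oxidizing and chase with excess unlabeled peptide. Reduction can take minutes, so time it on a gel before interpreting rates. Working at pH 8 speeds it up. Such close pairs can oxidize spontaneously and may resist 10 mM DTT, so keep the prereduced control in DTT and check it on that gel too. If the link persists, titrate DTT up to about 100 mM, matching the parent wells, or use a pair that opens more easily.

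If your reader lacks polarization, an environment-sensitive label such as NBD can report binding by intensity. If no disulfide forms, the cleavable crosslinker DTME spans a wider gap, though it holds the lid more loosely.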